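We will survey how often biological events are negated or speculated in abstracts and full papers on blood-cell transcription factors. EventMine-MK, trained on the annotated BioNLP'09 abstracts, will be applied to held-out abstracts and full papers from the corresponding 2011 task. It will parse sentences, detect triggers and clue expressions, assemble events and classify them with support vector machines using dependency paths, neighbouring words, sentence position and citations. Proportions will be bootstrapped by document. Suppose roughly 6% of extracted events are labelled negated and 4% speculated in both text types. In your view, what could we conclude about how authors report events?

If this survey gave a wrong answer despite tidy intervals, I would trace it to the step where predicted labels become estimates of what authors wrote. Bootstrapping captures variation between documents, but every resample inherits the same extraction and classification errors.

The first possibility is that the system misses qualified events. Negation and especially speculation can be implicit or expressed far from the trigger, so substantial misses are likely, partly offset by false positives. Yet overturning the finding that most events are unqualified would require roughly a fivefold undercount. Even if the system caught only half and made no false calls, the true rates would be about 12% and 8%. Your figures are also plausible for this annotation scheme, which marks specific events rather than every cautious sentence.

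The second possibility is that training on abstracts hides a difference between text types. Sentence position and citations mean different things in full papers, which also contain methods and legends. With equal precision, recall of 50% in abstracts and 35% in full papers would conceal a roughly 1.4-fold difference. That much is plausible, particularly with so few full papers in the 2011 collection. A severalfold hidden difference is unlikely, because the subject matter is shared and clues such as "not", "failed to" and "may" carry over well.

You could reasonably conclude that authors in this field report the great majority of these events, roughly nine in ten among those extracted, without explicit negation or speculation, and that there is no sign of a large difference between abstracts and full papers. Present 6% and 4% as approximate, system-derived rates, which do not establish exact equality or show how often experiments give negative results. The gold annotations in the 2011 development set would let you check each text type directly, and I expect the broad picture to hold.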